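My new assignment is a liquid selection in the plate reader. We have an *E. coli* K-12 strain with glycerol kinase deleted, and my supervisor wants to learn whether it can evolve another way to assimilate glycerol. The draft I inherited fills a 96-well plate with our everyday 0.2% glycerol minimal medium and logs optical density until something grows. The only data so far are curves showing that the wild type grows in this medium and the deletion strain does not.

I should lay out a glycerol gradient in the very first run. The everyday recipe is ample for glycerol kinase, but a borrowed enzyme may need several times more substrate to support visible growth. Ninety-six identical wells could all stay clear while containing useful mutants, and I would wrongly blame mutation rarity.

First, I will find the most glycerol that the wild type tolerates. The columns will start at 0.2% and double up to that ceiling, with wild-type and uninoculated wells at every level.

Next, I will inoculate from independent, washed cultures, aiming for about 10⁷ cells per well. I will run at 37°C for at least eight days, guarding against evaporation, and purify clones from both early and late wells on their own glycerol concentration.

If nothing grows, I will make sure I have really reached the ceiling before moving to flasks or serial transfers. Any negative statement will list the concentrations. Multiplying mutation frequencies will not settle the matter either, because extra substrate might let the parent divide a little and acquire mutations along the way.

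If wells do grow, I will sequence the clones and inspect read depth for amplifications. Then I will rebuild the mutations separately and in combination, and plot growth rate against glycerol beside the wild type. A finished strain might manage on 0.2% even though its first-step ancestor could not, so that would not vindicate the draft.

Finally, I will delete the suspected route, perhaps glycerol dehydrogenase, and rerun the successful condition. If growers vanish, they depended on it there.

I am borrowing this reasoning from ammonium assimilation in *B. subtilis*, so the gradient is also my test of whether it transfers. An osmotically matched control will help me interpret any benefit. More glycerol is unlikely to help if it becomes toxic, another step is limiting, or no suitable enzyme exists.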